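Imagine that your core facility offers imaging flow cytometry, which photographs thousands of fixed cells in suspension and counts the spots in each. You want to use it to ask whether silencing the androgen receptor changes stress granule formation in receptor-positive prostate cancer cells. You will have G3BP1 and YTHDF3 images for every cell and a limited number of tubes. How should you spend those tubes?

Spend them on time points under gentle stress. Counting more cells cannot recover a difference that has already gone. In LNCaP cells, receptor siRNA delays assembly at 30 and 60 minutes under enzalutamide plus mild arsenite. By 75 minutes the gap has faded, and above about 100 µM arsenite it disappears. One heavily stressed tube per group would give you a very precise measurement of no difference.

So pretreat both groups with enzalutamide for 24 hours, starting at 10 µM, and add 20 µM arsenite. Fix separate samples at 30, 60 and 75 minutes, before they wait for the instrument. Reserve tubes for vehicle and each agent alone, because you must see that only the pair induces granules with your cells and handling. Use strong arsenite just to show that both groups can form them. Outside LNCaP, the delay is something you are testing for.

Finally, save tubes for an independent siRNA, since the existing evidence depends on just one. If both produce an early gap that closes, and major granule protein levels are unchanged, report that receptor knockdown delays assembly.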